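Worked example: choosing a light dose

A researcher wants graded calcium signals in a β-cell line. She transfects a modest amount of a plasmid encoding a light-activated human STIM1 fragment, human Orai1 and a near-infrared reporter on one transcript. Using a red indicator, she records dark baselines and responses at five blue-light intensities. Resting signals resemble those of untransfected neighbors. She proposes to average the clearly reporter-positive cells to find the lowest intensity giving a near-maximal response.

Her analysis is appropriate. Favoring bright cells can mislead when a STIM1 actuator relies solely on endogenous Orai, because responses may then decline with expression. This plasmid supplies the matching channel alongside the actuator, making responses largely independent of brightness. She should apply one reporter threshold throughout, calculate (F − F0)/F0 at about 100 seconds using the dark baseline as F0, and average within each dish. She can then plot those means against light intensity and select the lowest setting near the plateau.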